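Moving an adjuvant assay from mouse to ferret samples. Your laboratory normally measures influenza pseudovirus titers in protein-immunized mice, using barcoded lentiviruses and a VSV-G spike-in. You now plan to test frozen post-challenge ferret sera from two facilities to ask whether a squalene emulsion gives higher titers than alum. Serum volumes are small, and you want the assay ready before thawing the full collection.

The natural move is to carry the VSV-G standard over unchanged, but its good behavior with mouse sera does not establish how it will behave with these. Reports indicate that sera from protein-vaccinated mice inhibit neither VSV-G nor RdPro lentivirus, while sera from influenza-infected ferrets inhibit the VSV-G version only. When a standard loses infectivity, everything divided by it is inflated, and titers come out too low. The normalized curves may still look plausible, so examine the standard separately.

1. Select two or three sera from each facility, covering both adjuvants. A result for one source may not hold for the other.

2. Process them exactly as you will process the collection. An hour at 56°C plus receptor-destroying enzyme is no assured fix, as its influence on this inhibition could be helpful, harmful or nil.

3. Choose the envelope to test. RdPro is a usable standard and the first choice for ferrets, although the case for its advantage is still thin. If you stock only VSV-G, check that before spending time on RdPro.

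4. Titrate the sera against the standard in duplicate on one plate, beginning at the highest concentration planned for the comparison. Include no-serum wells, and read the standard's own infectivity without dividing by another virus.

5. Inspect the entire curve, especially the concentrated end. If it stays near the no-serum level, keep that standard, even if it is VSV-G. If it sags, repeat with the other envelope.

6. If both envelopes lose infectivity, check whether the cells remain viable in the treated sera, and use neither virus for normalization.

7. Once a standard passes, spike it in at about 1% of the viral DNA recovered without serum. Express each test-to-standard ratio relative to its no-serum value, and fit titers.

Thaw the remaining samples and compare emulsion with alum once a single standard has given flat curves with sera from both facilities.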